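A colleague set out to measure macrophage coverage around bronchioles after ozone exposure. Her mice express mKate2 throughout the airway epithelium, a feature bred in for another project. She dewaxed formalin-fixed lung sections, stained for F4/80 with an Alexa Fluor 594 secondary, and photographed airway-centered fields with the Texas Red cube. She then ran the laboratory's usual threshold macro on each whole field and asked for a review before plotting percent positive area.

These values should not yet be plotted as macrophage coverage. The workflow assumes that the secondary antibody is the only specific source of red light. However, mKate2 can retain its own fluorescence after fixation, wax embedding and dewaxing, even without retrieval or immunostaining. It excites at almost the same wavelength as Alexa Fluor 594, and the cube transmits emission from both.

The macro should therefore be expected to count epithelium. As an illustration, macrophages occupying 5% of a field beside bright epithelium occupying 15% would be scored as 20%. Any overlap is counted once, so the reporter can only add area at a given threshold.

I recommend the following revision.

1. Prepare a dewaxed, rehydrated section from her blocks with DAPI as the only stain, and photograph it in all candidate channels.
2. Place it beside reporter-negative lung with the same ozone exposure and processing, keeping camera and display settings identical. Extra fluorescence filling the epithelial cells indicates surviving reporter. Without this comparison, it is easily mistaken for autofluorescence.
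3. Unless those controls clear the red channel, repeat F4/80 on new sections with Alexa Fluor 647 and excitation near 640 nm. This is the essential correction. Alexa Fluor 488 is an option where green autofluorescence permits.
4. Derive the threshold from the controls. The reporter-only section should show almost no area in the new channel, and reporter-negative tissue should be used to verify stain specificity.
5. Rerun the macro and summarize coverage by animal.

I would avoid rescuing the old images. A stricter cutoff loses macrophages that are no brighter than the reporter, while an epithelial mask may erase those touching the airway wall.

Survival has been seen in mouse airway, but the retained fraction is unknown and dye interference is predicted from spectra. Her controls will show how much it matters in these blocks.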